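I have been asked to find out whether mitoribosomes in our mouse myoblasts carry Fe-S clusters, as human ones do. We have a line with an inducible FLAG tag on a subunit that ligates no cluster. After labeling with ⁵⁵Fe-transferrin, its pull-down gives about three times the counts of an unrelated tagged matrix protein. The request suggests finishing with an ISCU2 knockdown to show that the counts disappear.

That knockdown could raise my counts even with real clusters. Cells lacking ISCU2 import extra iron, which probably aggregates in mitochondria and follows the resin. Tripled background would hide complete cluster loss.

I will instead deplete the ligating subunits, covering every cluster, which should leave iron regulation alone. If lysate ⁵⁵Fe per milligram stays similar, I will look for resin counts per input protein to fall toward background, blotting for bait and partners to check assembly. Labs report mixed results, so I will check lysate iron and control-resin counts in an ISCU2 pilot.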